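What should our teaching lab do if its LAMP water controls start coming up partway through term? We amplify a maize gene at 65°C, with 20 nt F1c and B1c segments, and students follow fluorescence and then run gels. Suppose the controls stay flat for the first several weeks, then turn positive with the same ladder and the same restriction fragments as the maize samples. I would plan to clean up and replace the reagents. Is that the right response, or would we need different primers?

Cleaning up and replacing reagents is the right response.

Different primers are worth considering when a set is inherently slow or makes its own background. Then it often helps to shorten F1c and B1c together from their 5′ ends, a benefit demonstrated for one gene at high plasmid input in a mix with guanidine. False products of that sort tend to smear on a gel.

In your scenario, controls that used to be clean are making the real maize product. That means target sequence is getting into them, most likely from opened reaction tubes, although the gel cannot tell you the route. Shortened primers would amplify that template too.

Here is what to do:

1. Pause the assay and discard finished reactions in sealed bags. They contain enormous amounts of amplifiable DNA.

2. Throw out opened water, master mix, dye and working primer dilutions, along with exposed tips and tubes. Replace any stocks that were handled near products.

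3. Wipe benches and racks with freshly diluted 10% household bleach, leave it for about ten minutes and rinse with water. Clean pipettes according to the manufacturer's instructions, and change lab coats.

4. Separate reaction setup from gel work, ideally in different rooms. Give each area its own pipettes and racks, use filter tips, and have students move only from setup toward product handling.

5. Make single-use aliquots of fresh reagents in the clean area. Close the negative tubes before bringing out maize DNA.

6. Run several water controls and a positive for the full reaction time. If a control still gives the maize product, clean again and swap components one at a time to locate the source.

Once the negatives are flat and the positive comes up normally, resume classes with the same primer design.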